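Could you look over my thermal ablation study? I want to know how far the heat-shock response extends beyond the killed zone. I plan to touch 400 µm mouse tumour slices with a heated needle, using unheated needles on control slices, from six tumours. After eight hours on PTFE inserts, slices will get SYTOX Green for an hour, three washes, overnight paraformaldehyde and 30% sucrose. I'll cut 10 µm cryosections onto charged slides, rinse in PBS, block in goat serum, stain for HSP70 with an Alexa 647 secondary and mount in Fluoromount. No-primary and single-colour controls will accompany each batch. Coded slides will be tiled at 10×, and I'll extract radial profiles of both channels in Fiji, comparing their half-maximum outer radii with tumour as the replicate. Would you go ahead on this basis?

Comparing the two radii requires both signals to stay where they were when the slice was fixed. HSP70 should do so, because paraformaldehyde crosslinks it in place, and eight hours is a reasonable induction period. Slicing and culture can also induce it, but your unheated needles reveal that background. Coagulated tissue may autofluoresce or bind secondary antibody, which your staining controls should expose, and the two fluorophores are well separated.

SYTOX Green has a harder journey. It marks dead cells only because intact membranes exclude it, and it binds DNA reversibly, without being reliably anchored by paraformaldehyde. Your three washes remove free dye but leave a large bound reservoir in the lesion. Fixation, freezing and sectioning then open up the previously living cells. During the overnight soak, sucrose, antibody incubations and storage in aqueous mountant, dye can leave dead nuclei and either wash away or bind newly accessible DNA nearby.

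The result could still look like convincing nuclear staining. Outward spread would enlarge the apparent killed zone, narrowing the HSP70 rim or making responding survivors look dead, while uneven loss could move the boundary inwards. Using the half-maximum protects you against uniform dimming, but not against a change in profile shape. Single-colour controls undergo the same redistribution, and unheated slices lack a comparable reservoir, so neither would reliably warn you.

I would therefore change the death marker before starting. I am fairly confident that dye movement is a real risk, although I cannot predict how far the edge would shift. Replace SYTOX with a green, fixable, amine-reactive dead-cell dye, applied in protein-free buffer and washed out before fixation, so that the label is covalently attached. Then check in a pilot that it penetrates the 400 µm slice and that its boundary in finished sections matches the one imaged in the same slice before fixation, at matching depth and allowing for shrinkage. If it does, run the rest as planned.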